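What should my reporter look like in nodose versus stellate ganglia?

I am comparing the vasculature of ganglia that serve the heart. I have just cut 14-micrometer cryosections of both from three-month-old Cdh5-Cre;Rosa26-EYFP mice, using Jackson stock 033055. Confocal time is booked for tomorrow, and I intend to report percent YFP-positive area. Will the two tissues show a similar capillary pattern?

What stands out is that one ganglion is sensory and the other sympathetic. Stock 033055 recombines in nearly all nodose and dorsal root neurons, probably through passing embryonic promoter activity, but spares stellate neurons. Expect vessels in both tissues, plus crowds of round, glowing cell bodies in the nodose, inflating its YFP area.

Measure CD31-stained tubes instead. Evidence across reporters is thin, so add NeuN and count YFP-positive neurons in each ganglion separately. Tie2-Cre is a useful endothelial comparison that leaves dorsal root neurons unlabeled, but check its nodose pattern yourself.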